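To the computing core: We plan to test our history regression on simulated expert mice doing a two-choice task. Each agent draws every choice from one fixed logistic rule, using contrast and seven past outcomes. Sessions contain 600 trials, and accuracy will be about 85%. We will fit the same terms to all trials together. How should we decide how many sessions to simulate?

Reply: The number depends on whether a single fit describes all those trials, since extra data cannot rescue an average over opposing behaviours. Real experts sometimes disengage and keep choosing one side. Those episodes supply so many errors that pooled weights can show repetition while engaged animals switch, which is why real data call for a latent-state model.

That distortion requires at least two states. Your agents follow one rule throughout, and your regression matches it, so only sampling error needs planning for. Pool everything as proposed. Simulate a pilot batch, read off the standard errors of the error weights, and scale up, allowing four times as many sessions for each halving of the standard error.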